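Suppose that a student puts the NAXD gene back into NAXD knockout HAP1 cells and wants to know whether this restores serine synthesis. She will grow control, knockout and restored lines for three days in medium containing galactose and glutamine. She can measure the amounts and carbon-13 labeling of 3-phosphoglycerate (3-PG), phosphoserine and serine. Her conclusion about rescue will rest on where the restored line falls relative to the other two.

**1. Most people would first try a day of ¹³C₅-glutamine. Why is that a weak basis for judging rescue?**

It detects the knockout's block, but only limited label reaches 3-PG, so there is little signal with which to place a third line.

**2. What should she use?**

She should spike [U-¹³C₆]glucose into the galactose cultures for 10 or 30 minutes, piloting the dose. Growth on glucose hides the defect, yet after this pulse the knockout labels phosphoserine and serine less than the control, despite similarly good 3-PG labeling. For each metabolite, she corrects for natural abundance and divides M+3 by the sum of M+0 through M+3.

**3. What would count as rescue?**

Lines may react differently to sudden glucose, so she should measure pools and labeling in all three, unpulsed and at both times. If 3-PG labeling is unequal, she adjusts dose or time. If it is high and equal, and product labeling and unpulsed pools both return toward control values, she can conclude that restoring NAXD rescues synthesis.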